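How can a chemical surround its target and still miss it? Some drugs must pass into an oily membrane to reach the protein they block. Place that protein in a different blend of fats and the drug can seem far weaker, possibly because it penetrates poorly. The protein keeps working, so nothing looks amiss.

Chemists studying fungi meet a similar puzzle. An additive meant to amplify magnetic resonance signals from cell walls can fail however long the fungus soaks, yet succeed after grinding. The tightly packed wall probably excludes it. Both measurements appear to depend on access.

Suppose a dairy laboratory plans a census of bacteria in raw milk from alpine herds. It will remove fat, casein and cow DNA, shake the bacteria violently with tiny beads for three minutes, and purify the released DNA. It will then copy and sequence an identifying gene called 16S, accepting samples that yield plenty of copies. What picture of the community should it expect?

This census counts only what it can get at, so well-shielded residents are liable to be overlooked. Bacterial walls are the obstacle here, and abundant gene copies, like that busily working protein, make everything seem in order. The milk may look less diverse than it is.

Unlike the fungal problem, this one may need more than grinding. Beads alone can give smaller shares of Staphylococcus and Streptococcus, and a lower Shannon diversity score, than beads preceded by enzymes, which probably weaken stubborn walls. Results differ between laboratories, so portions of the same milk should be processed both ways. The pretreatment takes thirty minutes with lysozyme and mutanolysin, then thirty with proteinase K. Nor is fiercer shaking necessarily better. The laboratory should try gentle and hard settings on a known mixture of intact cells, including those two genera, Corynebacterium and Gram-negative bacteria, and use whichever returns the mixture most faithfully.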